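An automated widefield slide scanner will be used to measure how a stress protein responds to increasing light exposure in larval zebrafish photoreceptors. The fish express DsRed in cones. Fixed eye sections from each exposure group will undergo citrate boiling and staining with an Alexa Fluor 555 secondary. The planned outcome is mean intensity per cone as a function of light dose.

DsRed can remain fluorescent after boiling that quenches GFP, and even after lithium borohydride, and a scanner's 555 filters collect it. An apparent dose response could thus reflect the reporter alone. We will instead measure the protein in far-red, use red only to outline cones, and require the signal to disappear in same-line sections lacking primary antibody. Because reports of survival conflict, we will scan unstained slides before and after treatment at the assay exposure. Red becomes available for staining only if it drops to the level of identically treated non-transgenic siblings.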